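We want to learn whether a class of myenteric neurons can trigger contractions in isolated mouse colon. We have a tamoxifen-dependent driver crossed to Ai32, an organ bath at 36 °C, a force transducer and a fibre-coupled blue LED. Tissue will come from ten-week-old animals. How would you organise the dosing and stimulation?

You will be starting expression at a time of your choosing, then judging it through a response several steps downstream. Newly made proteins can take weeks to reach working levels, and a distant readout can't distinguish an unready tool from an unimportant cell. If your neurons hold too little opsin to spike, the force trace won't change, and you may decide that they have no motor role.

The warning comes from spinal dorsal horn, where one inducible Ai32 line needs about three weeks after tamoxifen for useful responses. At one week, brief flashes cause only slight depolarizations, probably because the channels are still few. That is grounds for checking in gut, though the timing may differ.

I'd finish dosing by seven weeks of age and use the same interval in every group. First record from labelled neurons in a plexus preparation, matching the light to what they will receive in the bath. Give 5 ms pulses from rest, and if they fail, compare longer intervals after tamoxifen.

Also score spikes at 0.1, 2 and 10 Hz. Reliability differs between labs and populations for reasons nobody has isolated, even with constitutive drivers, so choose your organ bath frequency from your own recordings.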